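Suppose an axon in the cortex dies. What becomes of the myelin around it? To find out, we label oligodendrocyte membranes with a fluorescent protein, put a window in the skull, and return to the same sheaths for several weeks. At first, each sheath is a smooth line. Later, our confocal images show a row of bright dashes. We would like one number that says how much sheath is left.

You may be tempted to add up the dashes. But the spaces can contain thin membrane that is too dim for your confocal to detect. Every micrometer you miss gets recorded as myelin lost. Dividing by baseline won't rescue you, since the sheath was evenly bright back then, and healthy neighbors tell you little for the same reason.

So use two-photon excitation from the first session onward, at 920 nm for EGFP. Choose your power, averaging, and threshold on sheaths that have already lost their axons, until the bridges stand above background. Align each later stack with your original trace. Wherever you see a break, step through the individual slices with the contrast turned up. Dashes and bridges count as one sheath. Take off only shortened ends and, by convention, empty stretches longer than about 1.5 µm. Divide by the starting length and multiply by 100.

This advice rests on qualitative observations from different microscopes, and even two-photon may miss membrane. Try both modes in one session. A confocal shortfall found only in degenerating sheaths estimates your bias.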